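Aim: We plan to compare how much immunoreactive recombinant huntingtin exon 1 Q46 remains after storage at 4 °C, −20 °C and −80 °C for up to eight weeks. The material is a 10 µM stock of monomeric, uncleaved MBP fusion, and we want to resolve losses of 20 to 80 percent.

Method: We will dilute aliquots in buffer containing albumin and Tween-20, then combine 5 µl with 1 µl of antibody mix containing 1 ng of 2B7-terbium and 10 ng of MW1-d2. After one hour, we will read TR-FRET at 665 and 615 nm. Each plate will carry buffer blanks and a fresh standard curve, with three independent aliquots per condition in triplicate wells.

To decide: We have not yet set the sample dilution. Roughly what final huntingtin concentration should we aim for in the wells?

The antibody amounts set our working range. Taking an IgG as 150 kDa, 1 ng of 2B7-terbium in 6 µl is about 1.1 nM, or 2.2 nM binding sites, and MW1-d2 is about 11 nM. As huntingtin reaches a few nanomolar, we expect the donor to fill and the signal to flatten. Higher still, the two antibodies increasingly occupy different molecules and the signal falls. A routine hundredfold or thousandfold dilution would put about 83 or 8 nM in the well, where a large loss could look like no change or even a gain. A standard curve would reveal that problem, but could not rescue those samples.

Going too low has its own cost. After an 80 percent loss, we still need to measure the remaining fifth clearly above the blank. Starting at 0.3 nM leaves 60 pM, which we expect to be measurable with a terbium donor, although that depends on our reader and antibody batches. Adsorption during dilution is a smaller worry because albumin and Tween-20 are already present. Several MW1 molecules may bind one Q46 tract, but the acceptor would remain in ample excess.

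The calculation does treat both antibodies as fully active and the 2B7 epitope as accessible beside the uncleaved MBP. We have not established either for this material. Less active donor would bring the plateau down, while weaker binding would reduce the signal at the bottom. Neither argues for a different starting estimate, but they leave the best concentration uncertain by perhaps threefold. We are much more confident that it lies around or below 1 nM than of the exact figure.

We should aim for about 0.3 nM in the final well, calculated from the starting stock concentration. That means 0.36 nM in the 5 µl sample, or roughly a 28,000-fold dilution, made as 1:100, 1:100 and 1:2.8 and kept the same for every condition. Before storage begins, we should run one twofold series of fresh fusion from about 10 nM to 10 pM, to confirm that 60 to 300 pM lies above background on the steadily rising part of the curve.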